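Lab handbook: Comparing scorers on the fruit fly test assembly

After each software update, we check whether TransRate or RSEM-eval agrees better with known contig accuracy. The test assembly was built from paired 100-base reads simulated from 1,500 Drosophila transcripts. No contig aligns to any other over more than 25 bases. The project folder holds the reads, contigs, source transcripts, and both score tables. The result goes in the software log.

In assemblies with nested or duplicate contigs, an accurate contig can forfeit its reads to a better one and receive a bottom score. A cluster of these can overturn the ranking of scorers, so those assemblies need results shown with and without that cluster. Our contigs share nothing approaching a read's length, so they do not compete for reads. Use the ordinary single comparison.

1. Link each contig to its source transcript by reciprocal best alignment. This gives each evaluated contig one reference against which to measure it.

2. Note how many contigs have no partner, and leave their accuracy blank. A missing reciprocal hit does not show that a sequence is wrong.

3. Work out P = correct bases/contig length, R = correct bases/transcript length, and F = 2PR/(P + R). Using F penalises both incorrect and missing sequence.

4. Join F to both scores by contig name and draw a scatterplot for each tool. The plots show the shape of each relationship and can expose import mistakes.

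5. Retain every matched contig, including the worst scorers. Their scores cannot be due to reads lost to a neighbour, and discarding them would remove part of what we want to assess.

6. Compute one Spearman correlation with F per tool, giving tied values their mean rank. Ranks allow comparison even though the tools use different scales.

7. Resample contigs with replacement, for example 2,000 times, and recalculate the difference between the correlations each time. Keep each contig's three values together, because both tools scored the same contigs. Take the 2.5th and 97.5th percentiles as the interval.

8. Log the software versions, counts, correlations, difference, and interval. If the interval excludes zero, record the leading tool for this assembly, and otherwise record no clear difference. The finding may not carry over to assemblies with overlapping contigs.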